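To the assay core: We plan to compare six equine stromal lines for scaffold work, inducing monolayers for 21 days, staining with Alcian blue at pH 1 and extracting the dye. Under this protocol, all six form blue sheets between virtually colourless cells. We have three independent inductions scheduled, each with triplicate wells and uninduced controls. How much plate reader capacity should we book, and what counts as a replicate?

Reply: Dye binding to unsulfated material is the usual concern, but pH 1 makes the stain largely selective for sulfate groups.

Before counting wells, note that an extract merges everything that holds colour, and such totals exaggerate one ingredient whenever another contributes much. Some poor cartilage formers stain strongly inside their cells, so their extracts rival those of lines that deposit matrix. That requires blue cells, however, and yours are virtually colourless in every line. Only extracellular stain should count, and that is what you will be dissolving.

Go ahead with extraction. Six lines, two conditions and three wells give 36 extracts per induction, so book one 96-well plate each time. Average the triplicates, subtract each line's uninduced value, and treat the three inductions as your replicates. Take the leading lines into scaffolds.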